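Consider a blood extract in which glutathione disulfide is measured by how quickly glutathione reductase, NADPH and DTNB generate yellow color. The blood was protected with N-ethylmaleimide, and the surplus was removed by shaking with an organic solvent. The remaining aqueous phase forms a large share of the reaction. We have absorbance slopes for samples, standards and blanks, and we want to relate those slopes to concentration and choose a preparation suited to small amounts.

Write the net slope as v = akC, where C is concentration, k is uninhibited sensitivity, and a is the activity surviving solvent treatment. Unextracted standards yield an estimate of aC. Matched standards cancel a, but the signal remains reduced, so a must approach one. It is about 0.5 for dichloromethane and lower for chloroform and ethyl acetate, probably because dissolved solvent inhibits the enzyme. Barely soluble 1-octanol gives about 0.95 without evaporation. Each five-volume octanol wash leaves a fifth of the N-ethylmaleimide, so use three, leaving 0.2³, or 0.8%.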